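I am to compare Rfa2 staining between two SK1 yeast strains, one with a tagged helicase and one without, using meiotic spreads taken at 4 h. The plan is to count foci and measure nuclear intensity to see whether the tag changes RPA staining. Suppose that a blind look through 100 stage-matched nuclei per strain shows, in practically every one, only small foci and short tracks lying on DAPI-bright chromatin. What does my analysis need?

My one worry with summed Rfa2 would be large clumps in DAPI-poor regions. They turn up in SK1 dmc1Δ rad51Δ spreads, more often when Red1 is low. They are also frequent in rad50S cells, which cannot resect their breaks, so a nucleus carrying them can stain for reasons other than resection. With slides like those, I would score the clumps separately, add a rad50S control and measure resection by Southern blot.

I couldn't rule clumps out from my genotypes alone. But the blind survey is exactly the check I would have asked for, and if it shows essentially just foci and tracks on chromatin in both strains, there is nothing to correct. A mask would have nothing to remove.

So I will stain both strains together, image them at the same unsaturated exposure and keep the files coded. I will outline each nucleus, subtract local background, and record focus number and total intensity, then compare across independent cultures. Ordinary Rfa2 scoring goes ahead as planned.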